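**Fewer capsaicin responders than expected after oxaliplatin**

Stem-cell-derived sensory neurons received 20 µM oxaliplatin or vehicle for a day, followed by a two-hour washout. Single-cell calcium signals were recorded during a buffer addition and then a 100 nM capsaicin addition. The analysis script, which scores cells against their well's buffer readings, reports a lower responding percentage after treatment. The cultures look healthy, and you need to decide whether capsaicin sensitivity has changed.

**Likely cause:** Treated neurons may be responding mechanically to buffer. Look for large transients in those traces. If roughly a tenth react, mean + 3 SD reaches the height of a full response and excludes real capsaicin responders.

**Fix:** Keep each well's buffer mean + 3 SD as its cutoff, but never let it exceed one fixed boundary, placed above untreated buffer noise and below unmistakable responses. Rescore capsaicin, and separately report the percentage crossing that boundary with buffer. Check the comparison without those cells too, because capsaicin delivery also disturbs them.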